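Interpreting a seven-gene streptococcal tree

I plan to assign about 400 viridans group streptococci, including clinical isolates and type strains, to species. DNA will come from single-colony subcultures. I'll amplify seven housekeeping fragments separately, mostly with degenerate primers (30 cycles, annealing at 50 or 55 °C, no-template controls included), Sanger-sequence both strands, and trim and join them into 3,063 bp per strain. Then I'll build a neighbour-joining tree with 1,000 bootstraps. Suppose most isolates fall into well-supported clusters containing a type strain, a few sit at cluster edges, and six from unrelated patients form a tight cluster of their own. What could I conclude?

My first thought is recombination, since these streptococci exchange housekeeping genes. One imported fragment is only about a seventh of the sequence, so it could pull a strain to a cluster's edge but would rarely move it into another species. I would inspect the single-gene trees for those edge isolates.

Could the six be an amplification artefact? Contamination or an off-target product would have to recur across several separate reactions, or be very divergent at one locus. Single colonies, clean blanks and clean reads on both strands make that unlikely, and the single-gene trees would expose it.

I would therefore assign isolates within well-supported clusters to the species of the corresponding type strain. Edge isolates are probably divergent or recombinant members, provisionally assigned if their loci disagree. The six represent a real, distinct lineage, and a candidate new species if they separate at most loci by distances comparable to those between recognized species. Tightness alone could also describe a widespread clone, particularly within diverse S. mitis, or a named species missing from my references. Before naming it, I would compare genomes with the nearest type strains and characterize the phenotype.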